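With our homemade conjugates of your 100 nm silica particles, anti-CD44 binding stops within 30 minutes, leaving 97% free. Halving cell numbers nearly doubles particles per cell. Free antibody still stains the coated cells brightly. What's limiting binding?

Most likely only about 3% of your particles bind well, and the cells use them up. Halving the cells leaves the total bound almost unchanged, which points to limited active particles, and the bright stain shows that CD44 is still available.

To confirm, offer fresh cells either the unbound particles or unused conjugate at equal concentration, and give fresh conjugate to the coated cells. If only the fresh conjugate binds, the leftovers are inactive. Particles may simply vary in antibody number and orientation, but the fixable causes I'd consider, in order, are these:

1. Too little antibody coupled. BSA, Tris or glycine in the antibody stock competes in amine coupling, and old EDC fails. Check the particles with a fluorescent secondary, then repeat with purified antibody and fresh reagents, starting around 50 µg per mg of silica.
2. The antibody is attached but inactive or obscured. Suspect this if the secondary signal is strong but soluble CD44 binds poorly. For carboxyl particles, wash out EDC before adding antibody, or orient the antibody through protein G or a PEG-linked Fc attachment.
3. The 3% is aggregates that settle or pellet with the cells. Check by DLS, a cell-free tube and isotype particles, then bath sonicate briefly and spin out clumps.

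If the leftovers do bind fresh cells, improve mixing and recheck the particle measurement. Meanwhile, more conjugate per cell should raise loading, though longer incubation is unlikely to. For maximum loading, pellet the cells and repeat with fresh conjugate for 30 minutes at 4°C until another round adds nothing, starting with three rounds. Treat CD44-negative cells alike, since background accumulates too. If recoupling fails, use biotinylated anti-CD44 followed by streptavidin particles.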